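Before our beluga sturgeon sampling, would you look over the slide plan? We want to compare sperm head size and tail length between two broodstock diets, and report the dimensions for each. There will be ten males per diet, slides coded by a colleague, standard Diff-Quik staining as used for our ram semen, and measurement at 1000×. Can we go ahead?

Observer bias is the usual objection to a diet comparison, but your coded slides deal with it.

What remains is a preparation borrowed from a very different animal to measure shape. A stain that preserves one species' cells may deform another's, and treating both groups alike won't restore their true dimensions.

If beluga heads swell, both of your means will be too high, and you couldn't assume that the difference between diets was preserved. You might also have no tails to measure, after the milt had gone.

This needs checking in beluga, because it is what happens in Russian sturgeon. There, standard Diff-Quik swells heads despite fixation and fails to show tails. No tested timing solves both problems, plain eosin behaves similarly, and the reason is unknown. Spermac reveals heads and tails at close to their electron microscopy dimensions.

Hold the main run until you've divided one sample among Diff-Quik, Spermac and unstained preparations. For Spermac, allow 5 minutes in fixative, 15 minutes drying at 37 °C and 1 minute each in A, B and C, rinsing in tap water after each. Proceed with a stain only if it shows whole tails and its heads match the unstained ones.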